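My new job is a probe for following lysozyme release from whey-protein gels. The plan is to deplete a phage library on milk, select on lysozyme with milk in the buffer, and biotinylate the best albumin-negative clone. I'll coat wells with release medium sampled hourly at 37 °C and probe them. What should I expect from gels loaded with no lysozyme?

To predict a zero, I'd have to assume that depletion on a mixture removes binders to everything in it, including the target's structural cousins. That isn't assured. A cousin might be shielded in the mixture, or look different once stuck to a surface, though nobody has settled the cause.

Here the cousin is α-lactalbumin, present in both the milk and my gels. If it leaches out and my probe sees it, empty gels will give signal and loaded gels will seem to release too much. Being albumin-negative doesn't exclude this, so I can't promise a flat blank.

Milk-panned lysozyme binders can bind α-lactalbumin fully as well as lysozyme. I'll test it first, particularly if milk-only wells run high in phage ELISA. Both purified proteins get the same twofold titration, about 0.08 to 10 µM, in the same orientation with the same fit. Any clone with Kd(α-lactalbumin)/Kd(lysozyme) close to one gets dropped before biotinylation.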